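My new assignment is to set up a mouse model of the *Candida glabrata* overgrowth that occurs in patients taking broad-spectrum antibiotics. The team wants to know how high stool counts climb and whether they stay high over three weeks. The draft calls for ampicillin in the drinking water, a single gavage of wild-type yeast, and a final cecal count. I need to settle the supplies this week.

Gut counts of this yeast depend on whether the mice receive antibiotics. Ampicillin raises carriage, while untreated animals can hold roughly 10³ CFU/g in the cecum for three weeks, although that varies between labs and has to be checked in-house. Adding the drug by habit is a problem when the question needs an undisturbed microbiota.

Does mine? The patients we are modeling are on antibiotics, so a disturbed microbiota is the condition I've been asked to reproduce. Leaving the drug out would model different people. I have no reason to make this project wait for a plain-water pilot.

I'll need filter-top cages, chow, chromogenic Candida agar and enough ampicillin to keep the bottles at 1 mg/mL. Each test mouse will receive 10⁸ viable cells, and separately caged controls on the same water will receive buffered saline. I'll plate a dilution series from weighed pellets twice weekly and from ceca on day 21, recording log CFU/g and how many mice are positive.

The draft fits the question, and I'm ordering the ampicillin.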